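A flask of bacteria engineered to put phosphoserine into a protein can give a handsome yield that mostly lacks phosphate. In dense, cool cultures missing a chain-termination factor, ordinary amino acids fill the gap, so the protein gets finished anyway.

Microscopists meet something similar when they disable the sorting machinery of the Golgi, the cell's dispatch centre. Fluorescent cargo keeps leaving through apparently unsorted tubules, and the machinery looks unimportant. Both measurements register completion, however it was achieved.

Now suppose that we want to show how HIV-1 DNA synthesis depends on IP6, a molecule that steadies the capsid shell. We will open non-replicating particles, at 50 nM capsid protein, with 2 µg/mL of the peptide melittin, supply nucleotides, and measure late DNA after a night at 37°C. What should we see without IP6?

Again only the finished article is counted, so a stand-in could go unnoticed. IP6 is the missing machinery, and the stand-in may be partly stripped membrane holding the core together. Expect DNA to persist, inviting the mistaken verdict that IP6 hardly matters.

Limited evidence puts the trouble below about 2.5 µg/mL at this particle concentration. A dose that permits synthesis does not necessarily make it depend on IP6. Begin near 10 µg/mL and test doses from 1 to 20, each with and without 40 µM IP6. Confirm that the signal requires nucleotides, then pick a dose where IP6's fold benefit is high and steady and the supplemented reaction remains productive.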